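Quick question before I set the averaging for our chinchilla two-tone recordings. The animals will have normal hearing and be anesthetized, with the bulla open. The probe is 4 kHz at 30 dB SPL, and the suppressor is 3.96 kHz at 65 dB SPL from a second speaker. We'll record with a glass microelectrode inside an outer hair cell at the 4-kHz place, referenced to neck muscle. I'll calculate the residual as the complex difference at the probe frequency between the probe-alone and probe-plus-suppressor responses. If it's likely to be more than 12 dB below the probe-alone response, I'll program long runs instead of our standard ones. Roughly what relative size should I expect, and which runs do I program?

Your subtraction measures whatever part of the probe response the suppressor removes, so stronger suppression gives a larger residual. With phase unchanged, a residual 12 dB down means that only a quarter of the response was removed, or about 2.5 dB of suppression. Long runs would be needed only if suppression were weaker than that.

At the 4-kHz place, a 30 dB probe receives nearly full cochlear amplification. Your suppressor is just 1% lower in frequency and 35 dB stronger, so it drives essentially the same hair cells well into compression. With growth of roughly 0.2 to 0.5 dB per dB over much of that range, the probe response should fall by around 15 to 25 dB. The residual would then be about 80 to 95% of the probe-alone amplitude.

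The strongest case for a small residual is that the electrode might see something mostly unsuppressible. A neck reference admits extracellular potentials, including microphonic from more basal cells that respond almost linearly. But inside an outer hair cell at its best frequency, the cell's own amplified receptor potential should dominate those distant contributions at 30 dB SPL. Membrane and electrode filtering will attenuate 4 kHz, but they affect both conditions almost equally and largely cancel in the ratio. Impalement may also weaken the cell, yet its mechanical drive depends on many neighbors and remains suppressible.

A phase shift cannot shrink the complex difference below the difference in amplitudes. The separate speakers minimize acoustic intermodulation, and opening the bulla affects two such close frequencies alike. None of these brings you near your cutoff.

Expect a residual nearly as large as the probe-alone response, about 1 dB below it and very likely within 3 dB. Program your standard runs. I am confident that you will clear the 12 dB criterion comfortably.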